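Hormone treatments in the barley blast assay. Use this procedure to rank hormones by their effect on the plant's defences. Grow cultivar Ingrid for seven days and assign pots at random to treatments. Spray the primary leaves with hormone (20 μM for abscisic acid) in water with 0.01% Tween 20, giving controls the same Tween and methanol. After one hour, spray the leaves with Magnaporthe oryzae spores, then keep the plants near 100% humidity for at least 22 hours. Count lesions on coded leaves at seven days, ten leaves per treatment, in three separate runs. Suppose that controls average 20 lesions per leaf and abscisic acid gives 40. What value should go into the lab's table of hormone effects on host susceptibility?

The lesion ratio is 40 divided by 20, or twofold, and the matched solvent and surfactant controls assign that difference to abscisic acid. The remaining question is whether the hormone acted on the plant or the fungus.

Spores arrive only an hour after spraying, so residue could redissolve in the inoculum droplets at roughly micromolar to tens of micromolar levels. Magnaporthe can respond to abscisic acid, making faster germination or appressorium formation conceivable. To explain a doubling, however, the residue would have to double the number of successful infections. Healthy spores on barley, given 22 hours of near-saturated air, already mostly germinate and form appressoria. Raising that fraction from roughly 80% to 100% would give only 25 lesions, and speeding it up gains little over so long a wet period. Much of the attrition comes later, during penetration and early growth against host defences, which abscisic acid is known to weaken, partly by antagonising salicylate signalling. A direct fungal contribution is possible, but it is unlikely to dominate.

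Stomatal closure is also unlikely to distort the count, because this fungus enters directly through the cuticle and all plants share the same high humidity during infection.

The table should record a twofold increase in susceptibility, or 100% more lesions than controls, with the interval calculated from the three runs. The entry should specify 20 μM abscisic acid sprayed on Ingrid primary leaves one hour before inoculation. Reduced host resistance is the likeliest reading.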